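At a glance, I would have called a nerve tract normal if it turned at the correct angle and reached its target. Yet many of its axons can be stuck at the turn. Those scores probably miss the stall because they describe only the axons that got past.

My other reading was on prostate cancer cells given an androgen receptor blocker. Knocking down the receptor delays their assembly of RNA-protein clusters called stress granules, but harsh stress erases the delay, probably by overriding the receptor's help. The mechanisms differ, but both tests award full marks for partial performance.

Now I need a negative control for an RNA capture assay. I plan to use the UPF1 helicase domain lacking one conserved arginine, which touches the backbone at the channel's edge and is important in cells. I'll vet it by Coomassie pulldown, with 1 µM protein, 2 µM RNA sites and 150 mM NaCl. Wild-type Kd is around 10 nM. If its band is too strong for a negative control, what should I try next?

My test is generous too, and once a signal is at its ceiling, much can be lost before it moves. Abundant RNA is my harsh stress, and the band is my arrival at the target. Tenfold weaker affinity would only take binding from 99% to 92% before washing, so I could wrongly decide that the arginine contributes nothing. Unlike the axons, though, all my molecules carry the defect, so I need to measure affinity instead of counting failures.

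One lost backbone contact can leave a nearly wild-type band despite conservation and a cellular phenotype, probably because the rest of the channel holds on and the reagents far exceed Kd. Labs report mixed results, so I'll check by titrating both proteins against trace RNA in a gel shift. I won't count on 200 mM salt to separate them. If the mutant's Kd remains well below my working concentrations, I'll remove several contacts or a buried one, confirm folding, and titrate again.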